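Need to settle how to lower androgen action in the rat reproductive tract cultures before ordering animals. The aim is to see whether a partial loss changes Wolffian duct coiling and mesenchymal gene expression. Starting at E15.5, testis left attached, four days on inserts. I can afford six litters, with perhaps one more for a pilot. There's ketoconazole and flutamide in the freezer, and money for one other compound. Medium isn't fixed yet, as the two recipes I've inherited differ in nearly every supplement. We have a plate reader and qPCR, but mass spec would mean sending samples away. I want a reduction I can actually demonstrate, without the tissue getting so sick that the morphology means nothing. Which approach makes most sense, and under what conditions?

I'd buy abiraterone (the free compound, not the acetate) and partially inhibit testosterone synthesis. It is more selective for CYP17A1 than ketoconazole, and you can demonstrate the reduction by ELISA, independently of the genes you're studying.

1. Use serum-free DMEM/F12 with 0.1% BSA, ITS and antibiotics, at the air-liquid interface, at 37°C in 5% CO2. Omit LH, hCG and added steroids, which can mask partial inhibition. Rat testes at this age make testosterone without gonadotrophin.

2. Spend the pilot litter on vehicle and roughly 10, 100 and 1,000 nM abiraterone, with DMSO matched at 0.1% or less. Change the medium daily and freeze it.

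3. Check that the pilot controls coil. Coiling only gets going around E19.5 to E20.5 in vivo, so you may need an extra day or two. If control ducts regress, try a little charcoal-stripped serum.

4. Choose a dose that lowers testosterone by about 50 to 70% while leaving the duct continuous and cleaved caspase-3 staining in the testis near control levels. Favour the stronger end, since the duct sees more androgen than the medium suggests. Check ELISA dilution linearity and run drug-only medium for cross-reactivity.

5. Across the six litters, pair the two sides of each fetus, comparing vehicle with drug in some, and drug with drug plus testosterone (10 to 100 nM) in others. Rescue is your best evidence against toxicity. Account for litter in the analysis.

6. Photograph daily and measure traced duct length over end-to-end distance, blind to treatment. Remove the testis before extracting RNA, and include epithelial and mesenchymal markers to catch shifts in tissue proportions.

Hydroxyflutamide, piloted at 0.1 to 10 µM, is the better purchase if you specifically want receptor blockade, but proving a partial effect needs validated androgen target genes. Flutamide itself is weak in culture because it relies on liver activation. Ketoconazole, piloted at 0.1 to 3 µM, is your free fallback, with the same rescue control.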